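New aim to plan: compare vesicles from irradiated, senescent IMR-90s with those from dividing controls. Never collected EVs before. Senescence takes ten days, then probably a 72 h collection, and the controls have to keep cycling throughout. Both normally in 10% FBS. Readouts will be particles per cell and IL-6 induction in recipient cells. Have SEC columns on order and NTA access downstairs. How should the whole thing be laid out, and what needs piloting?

Pilot the collection medium first, because controls must cycle in it. I'd use 10% commercial or ultracentrifuged EV-depleted FBS for both arms, since serum-free medium and ultrafiltered serum can stall growth.

1. Compare 72 hour counts, EdU and viability against normal FBS. Shorten to 48 hours if controls slow.
2. Irradiate at 10 Gy and confirm senescence on day ten by SA-β-gal, EdU and p21.
3. Start with three T175s per arm, seeding early-passage controls to finish below 80% confluence. Wash, collect and count cells.
4. Clear at 300 and 2,000 g, concentrate, and run SEC, piloting fractions by NTA and CD81.
5. Subtract a processed medium blank and normalise to average cell number during collection.
6. Dose equal particle numbers from three independent preparations. Include blank, protein-fraction and no-recipient wells, since carried-over IL-6 can mimic induction.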